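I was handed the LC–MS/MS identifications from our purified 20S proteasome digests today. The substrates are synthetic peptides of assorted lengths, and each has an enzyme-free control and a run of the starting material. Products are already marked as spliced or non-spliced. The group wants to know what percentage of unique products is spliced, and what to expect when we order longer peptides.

One pooled percentage would probably overpredict splicing in longer peptides. Products keeping an original substrate end are about half spliced, against roughly 13% of internal ones. Extra length adds only interior, so the share tends to fall although possible pairings multiply. I will report both classes separately by length, which also tests those provisional figures.

Subtracting controls won't be enough either, because digestion can turn synthesis impurities into apparent splice products. I need to search the starting material for faulty precursors, drop products sharing their junctions, and confirm key hits with independently synthesized substrate.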